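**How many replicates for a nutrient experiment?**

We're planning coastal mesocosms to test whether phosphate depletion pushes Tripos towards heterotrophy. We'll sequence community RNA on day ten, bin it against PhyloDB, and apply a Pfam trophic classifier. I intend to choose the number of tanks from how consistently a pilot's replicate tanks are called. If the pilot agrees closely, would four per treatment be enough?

**Best answer**

Your pilot varies tanks while holding one analytical decision constant. Any error from that decision recurs in every replicate, where it looks like consistency. Calculations on excited hydrocarbons have a similar problem: a ring's aromaticity label can pass one method's internal checks and change under another, for unknown reasons.

Here that decision is PhyloDB. Its gaps probably register as unexpressed genes, so four tanks, or forty, could agree on an artefact. Database choice can create or erase seasonal trophic switches, and I'd suspect the same of treatment effects.

Before fixing the number, bin the pilot reads separately against EukProt with identical settings, including both treatments. Check each bin's calls against its photosynthesis, carbon fixation and digestion pathway totals. If the contrast holds with both databases and fits the pathways, size the experiment from the variation between tanks. If it appears with only one, treat it as unresolved, compare the bins' contigs, and budget for feeding measurements before extra tanks.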